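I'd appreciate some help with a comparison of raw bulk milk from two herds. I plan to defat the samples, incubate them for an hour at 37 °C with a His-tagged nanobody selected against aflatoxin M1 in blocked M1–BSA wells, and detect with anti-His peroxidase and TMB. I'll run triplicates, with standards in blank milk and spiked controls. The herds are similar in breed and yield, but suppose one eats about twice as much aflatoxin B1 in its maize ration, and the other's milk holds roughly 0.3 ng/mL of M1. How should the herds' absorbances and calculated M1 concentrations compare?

The herd eating more aflatoxin B1 should give the lower absorbance and about twice the calculated M1 concentration, roughly 0.6 ng/mL against 0.3 ng/mL.

Cows convert B1 to M1 in the liver, and a small share of the dose, typically a few percent or less, appears in milk. At these exposures, transfer is roughly proportional to intake once the ration has been steady for a few days, and similar breed and yield should make that share comparable between herds. More M1 in the milk leaves less nanobody free to bind the coated M1–BSA, so less color develops. The absorbance will not necessarily halve, because the curve is sigmoidal against log concentration. Compare the interpolated concentrations, diluting in blank milk if either falls beyond the working range.

A nanobody against M1 might also recognize B1, which is the very thing that differs between the rations. To distort the result, though, B1 would have to reach the milk at levels approaching those of M1, and very little passes through unchanged. Related metabolites such as M2 are normally minor too, and unrelated maize toxins are unlikely to bind. Cross-reactivity should therefore have little effect on either value or on their ratio.

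With your milk-based standards accounting for the matrix, a roughly twofold result can be read as a real difference in M1.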